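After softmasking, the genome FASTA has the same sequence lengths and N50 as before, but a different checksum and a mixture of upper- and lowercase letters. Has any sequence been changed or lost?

Almost certainly not, as that's exactly what softmasking should produce. Repeats are written in lowercase and everything else stays in uppercase, so the bases and coordinates are the same. The checksum changes because upper- and lowercase letters are different bytes, and the masker may also have rewrapped the lines.

To prove it, run seqkit seq -u -i -w 0 genome.fa | md5sum on each file. This converts everything to uppercase, trims the headers to their IDs and removes line wrapping, so matching checksums mean identical sequences. If they differ, sort both by name with seqkit sort and try again, in case the record order changed.

The softmasked file is the one to use for gene prediction with tools such as BRAKER, and it's fine for read mapping too, since BWA and minimap2 ignore case.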